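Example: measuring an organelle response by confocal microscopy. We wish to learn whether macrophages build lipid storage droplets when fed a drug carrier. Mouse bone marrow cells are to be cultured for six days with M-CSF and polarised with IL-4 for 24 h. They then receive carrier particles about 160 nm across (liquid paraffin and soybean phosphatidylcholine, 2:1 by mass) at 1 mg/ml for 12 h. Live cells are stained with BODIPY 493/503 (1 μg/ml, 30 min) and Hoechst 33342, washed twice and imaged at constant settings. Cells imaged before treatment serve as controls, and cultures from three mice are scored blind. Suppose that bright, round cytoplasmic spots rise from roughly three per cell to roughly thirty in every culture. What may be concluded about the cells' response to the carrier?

BODIPY 493/503 partitions into nonpolar phases and does not recognise lipid droplets as organelles. The carrier's composition therefore matters. Liquid paraffin and phosphatidylcholine at 2:1 form an oil-in-water emulsion, with a hydrocarbon core under a phospholipid coat. Physically, each particle resembles a small lipid droplet and should stain much more strongly than an aqueous-cored liposome.

The main risk is that the spots are ingested carrier. A single 160 nm particle is below ordinary confocal resolution, but an endosome or lysosome packed with particles would appear bright and round. Roughly a hundred or two would fill a compartment 1 μm across, so thirty spots require only a few thousand particles per cell. At 1 mg/ml, the medium holds roughly 5 × 10¹¹ particles per ml, and these actively endocytic cells have 12 hours to collect them. Lysosomal lipases cannot digest paraffin, and washing does not remove internalised material. Carrier alone could readily account for the whole increase, equally in all three cultures.

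Real droplets may also form, since fatty acids released from phosphatidylcholine can be stored as triglyceride, but this stain cannot separate the two. The pretreatment control also leaves 12 hours of culture uncontrolled, although that alone is unlikely to produce a tenfold rise.

The result shows that treated cells accumulate dye-accessible oily material, probably in large part the carrier itself. It does not establish that they build storage droplets. That requires showing that the spots have PLIN2 coats and lie outside LAMP1-positive compartments, ideally with a non-exchanging label to track the carrier. Combined DGAT1 and DGAT2 inhibition should suppress newly made triglyceride droplets while sparing engulfed oil, and cellular triglyceride can be measured against time-matched untreated cells. Staining pelleted carrier without cells is a quick first check.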